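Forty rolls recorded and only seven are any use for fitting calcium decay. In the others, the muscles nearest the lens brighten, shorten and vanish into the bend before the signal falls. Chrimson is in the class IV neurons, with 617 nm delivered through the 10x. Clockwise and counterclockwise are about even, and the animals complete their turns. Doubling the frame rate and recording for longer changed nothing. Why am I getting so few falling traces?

My best bet is that stimulating through the imaging objective biases which half of the contraction cycle you see. Larvae roll toward the more strongly stimulated side, and your 617 nm light probably drives the nociceptors facing the lens hardest. That surface usually turns into the bend, so you see muscles being recruited, while they relax on the far side of the animal. Faster or longer recording can't fix that. An even split of clockwise and counterclockwise doesn't rule it out either, because what matters is rotation relative to the bend, and the two can flip together.

Check by scoring your forty movies for whether the near surface moves into or out of the bend. I'd expect the seven usable ones to be mostly moving out. Then turn off the red light through the 10x and deliver it from the opposite side, through the condenser or from a separate LED. Match the irradiance at the sample, adjust until rolling latency is similar, and alternate the two directions in about ten larvae, resting them a couple of minutes between trials. This fix is unproven, but if I'm right, far-side stimulation will give you muscles that emerge from the bend bright, then lengthen and dim in view.

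The LED will now face the objective, so check on an empty chamber that your emission bandpass blocks it. Keep the blue excitation low too, since it also activates Chrimson and could preserve the bias.

If moving the light changes nothing, put Chrimson in the downstream Goro command neurons, which can give both views, possibly because they bypass information about stimulus location. Or keep the original stimulus and either budget about six rolls per usable recording or image the opposite surface with a second objective or a mirror. Failing that, measure decay after brief pulses in gently restrained larvae, accepting that this is no longer rolling. For the fits, use a ratio to a calcium-insensitive marker or run a muscle GFP control, because lengthening and defocus also dim a muscle.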